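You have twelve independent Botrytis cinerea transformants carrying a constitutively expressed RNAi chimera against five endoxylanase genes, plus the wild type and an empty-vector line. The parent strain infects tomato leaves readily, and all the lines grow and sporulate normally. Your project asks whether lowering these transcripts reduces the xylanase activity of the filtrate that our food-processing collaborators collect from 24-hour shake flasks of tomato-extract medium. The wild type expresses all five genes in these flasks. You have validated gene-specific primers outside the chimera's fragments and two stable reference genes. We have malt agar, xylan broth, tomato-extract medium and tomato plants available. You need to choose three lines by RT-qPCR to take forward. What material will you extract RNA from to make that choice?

The collaborators collect filtrate from 24-hour shake flasks of tomato-extract medium, and the wild type expresses all five genes there. The enzyme in that filtrate comes from transcripts made in those flasks, so their mycelium is the natural starting candidate. The question is whether anything would make it a misleading basis for ranking.

Silencing depends on the supply of small RNAs relative to target production. The chimera is constitutive, while xylanase transcription may differ tenfold or a hundredfold between media. On malt agar, the targets could be so scarce that apparent knockdown is mostly noise. Xylan broth might give stronger signals, but it could change the balance among the five genes or strain the silencing machinery at levels the production flasks never reach. Infected leaves add plant RNA and variable fungal biomass, and virulence is not the question.

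Timing could matter because transcripts turn over in minutes to hours, whereas secreted enzyme may accumulate all day. However, biomass doubling every few hours means that most of the mycelium, and probably most of the enzyme, is made in the last third of the run. Silencing should already be operating by then, so a sample at harvest ought to represent the productive period reasonably well.

The primers lie outside the chimera's fragments, so the construct's own RNA should not inflate the measurements. Two stable references handle differences in input, and normal growth makes it unlikely that lines will be sampled at very different stages. A fourfold knockdown is two cycles, comfortably above ordinary replicate scatter. Other xylanases might sustain activity despite good silencing, but that would be an answer to the project's question and would not argue for different material.

I would extract RNA from mycelium harvested at 24 hours from tomato-extract shake flasks run exactly as the collaborators run them. Using three independent flasks per line, with wild type and empty vector alongside, I would choose the three lines showing the strongest consistent reduction across the five transcripts. I am confident that this is the right material.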